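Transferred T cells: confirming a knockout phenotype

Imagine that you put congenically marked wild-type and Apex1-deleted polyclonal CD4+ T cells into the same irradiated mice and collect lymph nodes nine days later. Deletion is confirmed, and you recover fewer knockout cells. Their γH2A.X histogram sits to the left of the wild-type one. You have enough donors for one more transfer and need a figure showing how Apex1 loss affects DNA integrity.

Most people would first retitrate the antibody, then conclude that the knockouts have little damage if the pattern held. Better staining won't settle the question. Healthy proliferating CD4+ cells are strongly γH2A.X-positive, and Apex1-deleted cells in lymph nodes show less signal while accumulating abasic sites and undergoing more apoptosis. Spend the remaining transfer on measuring those two things.

1. Label both donor populations with a division dye. Co-transfer 1 million of each into hosts given 5 Gy, allowing for harvests on days 5 and 9.
2. On day 5, sort lymph node cells by genotype and by division number: 0, 1–2 and more than 2.
3. Extract DNA from all fractions in the same way, avoiding high heat, which creates abasic sites. Assay equal amounts with an aldehyde-reactive probe against standards. This is the decisive measurement. Expect up to a few thousand sites per million base pairs in dividing knockouts and very few in wild-type cells.
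4. Stain separate day 5 aliquots for annexin V and cleaved caspase-3, comparing genotypes within each host.
5. On both days, stain for γH2A.X with a viability dye and a DNA stain. Include naive and activated wild-type controls to show how far healthy activation raises the signal.
6. Confirm the direction in these mice, since other labs' results are mixed. Compare live cells overall, then match them for division number and DNA content.

If the knockouts are now equal or higher overall, drop the expectation of a lower signal in your system. If they are lower only before matching, attribute the gap mainly to cycling. If they remain lower after matching, reduced repair signaling becomes more plausible.

Build the figure around abasic sites per million base pairs at each division stage, put apoptosis beside it, and label the γH2A.X panel as H2A.X phosphorylation.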